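Must every piece of evidence agree before we accept a finding? In single-cell sequencing, a true deletion should appear in every read from the affected chromosome. But alignment errors make some reads look normal, so insisting on unanimity discards many real deletions. A definition of the ideal case can be a poor test for actual ones.

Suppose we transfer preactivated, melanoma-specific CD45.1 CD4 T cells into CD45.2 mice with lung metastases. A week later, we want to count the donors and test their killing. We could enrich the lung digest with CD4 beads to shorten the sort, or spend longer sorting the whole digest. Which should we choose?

Notice that one route demands a textbook property before anything is examined. Exceptions get thrown away unseen. The beads are our unanimity rule, and the exceptions are the many donors that, in this model, lack CD4 by now. They happen to kill better and co-produce cytokines less often, so we would underestimate numbers and cytotoxicity while exaggerating polyfunctionality.

The geneticist can tolerate one discordant read, but gentler washing won't capture a cell without CD4. So take the whole digest. Gate live singlets, define donors by CD45.1, and only then divide them by CD4. Count them all, and test both sorted subsets, starting at ten effectors per target for 16 hours.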